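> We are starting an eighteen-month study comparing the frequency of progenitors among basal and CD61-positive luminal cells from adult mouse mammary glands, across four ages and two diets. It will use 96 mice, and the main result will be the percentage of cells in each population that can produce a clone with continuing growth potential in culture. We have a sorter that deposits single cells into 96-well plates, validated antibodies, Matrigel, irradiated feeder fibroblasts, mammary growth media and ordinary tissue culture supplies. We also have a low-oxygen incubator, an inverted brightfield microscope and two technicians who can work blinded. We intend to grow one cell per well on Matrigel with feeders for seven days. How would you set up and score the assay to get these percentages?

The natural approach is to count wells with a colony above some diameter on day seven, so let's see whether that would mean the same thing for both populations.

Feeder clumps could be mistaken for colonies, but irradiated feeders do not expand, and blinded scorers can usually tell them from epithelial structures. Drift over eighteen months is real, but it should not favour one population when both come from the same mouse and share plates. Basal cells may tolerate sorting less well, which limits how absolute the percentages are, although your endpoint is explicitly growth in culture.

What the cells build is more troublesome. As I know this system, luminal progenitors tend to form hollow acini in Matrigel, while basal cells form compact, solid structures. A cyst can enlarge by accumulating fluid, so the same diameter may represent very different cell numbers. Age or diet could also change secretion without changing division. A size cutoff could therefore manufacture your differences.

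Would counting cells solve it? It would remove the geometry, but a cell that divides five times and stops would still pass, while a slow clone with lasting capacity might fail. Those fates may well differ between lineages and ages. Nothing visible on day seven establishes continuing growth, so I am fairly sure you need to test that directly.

Which wells need that test? If a slow clone can fail a size cutoff, it can also escape notice altogether among fibroblasts in Matrigel. Replating only recognizable clones would remove false positives while keeping all those false negatives. Whichever population makes smaller clones would seem to have fewer progenitors, and age or diet could shift that error. Its size is unknown, so the apparently empty wells have to be tested too.

I would sort 96 single cells per population per mouse and culture them in low oxygen. On day seven, have the blinded technicians classify each well as visible or empty-looking. Randomly choose up to 24 from each class, dissociate each whole well, and replate it separately on fresh feeders in adherent culture. Score it positive if epithelial colonies grow within another week.

For each mouse and population, multiply the visible fraction by its positive rate, then add the empty-looking fraction multiplied by its own positive rate. For illustration, if 20% are visible and all regrow, while a quarter of the rest also regrow, the frequency is 40%, twice what inspection suggests. Use this combined percentage as the main result, and give secondary colonies per positive clone as a separate measure of output.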